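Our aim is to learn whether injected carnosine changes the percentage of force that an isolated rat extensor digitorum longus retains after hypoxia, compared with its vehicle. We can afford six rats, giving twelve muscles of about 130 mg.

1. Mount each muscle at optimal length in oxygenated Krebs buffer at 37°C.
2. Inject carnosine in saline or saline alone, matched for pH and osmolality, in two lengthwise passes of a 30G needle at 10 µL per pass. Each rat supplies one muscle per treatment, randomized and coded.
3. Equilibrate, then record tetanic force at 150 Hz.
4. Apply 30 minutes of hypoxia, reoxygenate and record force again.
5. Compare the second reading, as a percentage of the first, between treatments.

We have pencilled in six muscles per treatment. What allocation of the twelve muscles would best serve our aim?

Two needle passes and 20 microliters of fluid are a considerable insult to a 130 mg muscle, so my first thought is whether some muscles should remain uninjected. They would show what the injection itself costs. But the aim is carnosine against vehicle, and both groups receive the same punctures, volume, pH and osmolality. The first force reading also follows injection, so the initial damage is already reflected in the denominator. An uninjected group would answer a different question.

I also consider reserving muscles for continuous oxygenation. A muscle this thick at 37°C is likely to develop an oxygen-starved core and lose force even in well-gassed buffer, because oxygen must diffuse in from the surface. Time controls would help separate that decline from the effect of the imposed hypoxia. However, both treatments face the same conditions, so the comparison of retained force remains fair. Any benefit would apply to the whole sequence of injection, incubation, hypoxia and recovery, and two or three time controls would be too few to show that it was specific to hypoxia.

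Carnosine could also change the first reading, for example by altering calcium sensitivity, and a muscle that starts weaker can retain a higher percentage without ending stronger. That possibility needs no additional group, since the forces are already being recorded.

Against these small gains, reallocating has a clear cost. Each rat currently supplies its own comparison, which removes much of the variation between animals. Three groups of four would leave at most four complete carnosine and vehicle pairs, widening the expected confidence interval by about half. Even six pairs will probably reveal only a fairly large, consistent effect.

I am confident that the pencilled allocation is the best one for this aim. I would keep six muscles per treatment, one of each from every rat, and analyze the six paired differences. My one precaution is to report the absolute forces beside the percentages, so that a weak preparation or a shifted baseline is visible.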